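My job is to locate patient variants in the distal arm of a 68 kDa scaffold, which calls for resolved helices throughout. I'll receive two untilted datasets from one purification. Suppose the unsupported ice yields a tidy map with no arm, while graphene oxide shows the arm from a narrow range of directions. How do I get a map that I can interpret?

I'd be inferring what every particle looks like from a consensus. But a consensus reports whatever is abundant, and can be perfectly tidy while leaving out a substantial minority. Armless particles could be masking complete ones at useful angles. If I wrote them all off, I might leave the variants unplaced for no good reason.

So I'll learn the arm's appearance from graphene oxide, restore all rejected unsupported particles, and take out the populous armless classes. The remainder goes through repeated 2D classification with more classes, which on limited evidence finds intact molecules more accurately than 3D sorting. I'll keep classes with both arm and clear helices, and merge them with the graphene oxide set if they fill its gaps. Failing that, I'll test a 30–35° tilt, which sacrifices signal but sometimes helps proteins this small.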